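How much of a biological process can you remove before anyone notices?

Bacteria sense their surroundings with enzymes called sensor kinases, which are often monitored through a gene that they control. A mutation can cripple the enzyme while that gene behaves normally, because the remaining activity is enough for a full response.

Similarly, the receptor US28 signals continuously inside cells. Remove nine-tenths of it and about half the signal persists, probably because a little receptor keeps the downstream machinery nearly fully occupied. In both cases, output levels off long before its source does.

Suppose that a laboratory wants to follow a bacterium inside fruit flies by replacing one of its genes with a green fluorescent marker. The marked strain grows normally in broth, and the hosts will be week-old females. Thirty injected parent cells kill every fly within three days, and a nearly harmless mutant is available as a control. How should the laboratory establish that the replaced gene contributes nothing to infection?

Here, too, something is to be declared intact from a distant outcome that is already at its maximum, where losses can go unregistered. The bacterium's ability to overcome its host corresponds to kinase activity or receptor supply, and death is the output. A mildly weakened strain probably still overwhelms the fly, so it could be adopted as a faithful substitute.

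Even a few dozen cells can saturate fly survival: a mutant that matches its parent at 30 cells can prove weaker at 10. Detecting the nearly harmless control shows only that large defects are visible. The laboratory should dilute the parent in threefold steps until 5–10% of flies survive, then compare strains at that dose and at three times it. It should use over 50 flies per group, confirm matching doses by plating, and record both time to death and final survival over about four days.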